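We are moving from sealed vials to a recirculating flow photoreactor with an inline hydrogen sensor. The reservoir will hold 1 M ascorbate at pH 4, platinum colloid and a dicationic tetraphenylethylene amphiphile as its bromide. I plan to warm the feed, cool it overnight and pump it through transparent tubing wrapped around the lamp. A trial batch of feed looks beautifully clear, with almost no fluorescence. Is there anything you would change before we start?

Yes, that clear, dark feed probably lacks the aggregates that do the photochemistry. Neither bromide nor abundant ascorbate reliably assembles such cations, because anion identity can outweigh concentration. Titrate sodium iodide into the feed until fluorescence yield plateaus, and confirm particles microscopically. Iodide remains compatible with hydrogen evolution on platinum. Add it quickly just before pumping, keep the reservoir stirred, and skip the warming and overnight cooling, since annealed particles can be roughly ten times less active. That penalty is established for only one dye family, so compare both preparations using your sensor.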